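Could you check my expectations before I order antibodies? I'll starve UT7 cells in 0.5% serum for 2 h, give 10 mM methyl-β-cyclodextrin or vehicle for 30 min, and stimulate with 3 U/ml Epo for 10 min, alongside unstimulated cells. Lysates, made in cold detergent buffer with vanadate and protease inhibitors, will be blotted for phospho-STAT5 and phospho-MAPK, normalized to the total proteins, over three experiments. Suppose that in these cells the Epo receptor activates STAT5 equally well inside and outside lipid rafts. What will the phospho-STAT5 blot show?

If the receptor signals equally well in either membrane environment, dispersing rafts should leave JAK2 able to phosphorylate STAT5. A loss of signal would then require cyclodextrin to do something else.

The main candidate is general damage, since cholesterol extraction can make cells leaky and disturb signaling. To erase the response, it would have to disable a large share of your cells or their surface receptors within about 40 minutes. Your 10 mM for 30 minutes is a substantial but conventional treatment, which cultured cells usually tolerate over that period, and the path from receptor through JAK2 to STAT5 is short. Some attenuation is possible, but abolition is unlikely. Trypan blue at harvest would reveal serious damage. Phospho-MAPK is a less clean check, because cholesterol depletion can itself raise or lower it.

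Residual signaling from the maintenance cytokine could also narrow the difference between lanes. However, STAT5 phosphorylation usually decays substantially within two hours of washout, and 3 U/ml Epo for 10 minutes is a strong stimulus, so induction should be clear.

Expect little or no phospho-STAT5 in unstimulated cells, with or without cyclodextrin, and a strong band at roughly 90–95 kDa after Epo in both groups. Normalized to total STAT5, the two stimulated lanes should be similar, perhaps slightly weaker with cyclodextrin. An antibody against phospho-Tyr694/699, paired with one recognizing total STAT5A and STAT5B, will suit the experiment.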